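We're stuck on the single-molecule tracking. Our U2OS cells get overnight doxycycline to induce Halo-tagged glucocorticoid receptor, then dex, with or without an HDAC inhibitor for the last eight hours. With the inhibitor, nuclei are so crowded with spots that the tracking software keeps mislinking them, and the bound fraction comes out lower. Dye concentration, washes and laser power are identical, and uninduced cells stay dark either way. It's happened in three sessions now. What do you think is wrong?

The HDAC inhibitor is probably boosting expression from your dox-inducible promoter, so the same dye labels more receptors. Crowding then causes mislinking, which lowers the apparent bound fraction. Confirm this with saturating Halo labeling and flow cytometry, or a blot.

- Reduce doxycycline in the inhibitor arm until receptor levels match. Using less dye alone fixes tracking, but excess receptor could still lower the bound fraction.
- Titrate dye or use photoactivatable PA-JF646 to reach about one spot per nucleus per frame.
- Reanalyze late, bleached frames from both arms at matched density for a quick indication, bearing in mind bleaching bias.

If matching is difficult, wash out doxycycline before adding inhibitor, or use an endogenous knock-in. A drop that survives matched expression and density may be real, since HDAC6 inhibition can impair Hsp90-dependent receptor maturation.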